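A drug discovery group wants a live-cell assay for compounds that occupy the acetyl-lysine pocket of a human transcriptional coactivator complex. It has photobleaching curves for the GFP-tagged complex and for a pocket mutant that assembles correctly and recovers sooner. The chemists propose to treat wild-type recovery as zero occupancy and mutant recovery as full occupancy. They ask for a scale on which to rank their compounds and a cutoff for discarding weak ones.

Recovery rates in the nucleus mainly report contacts with slow partners. Size matters little, since a threefold gain in mass slows free diffusion only about 1.4-fold. A correctly assembled mutant may therefore be fast because it has also lost contact with something like RNA polymerase II. A compound that blocks only the pocket might never match it, and the proposed scale would reject good inhibitors. The endpoint must be validated first.

1. Establish that this construct has lost the intended activity, using a direct binding assay and a pocket-dependent transcription assay alongside wild type.
2. Establish that it has kept its other contacts. Isolate each complex through an unchanged subunit, and blot for subunits and endogenous partners. Compare partner signal per recovered complex across replicates. Partner fragments are inadequate because they may omit contact sites. Replace a mutant that fails, and validate a second substitution where resources allow.
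3. Label an unchanged subunit with GFP, and image wild type, the validated mutants and a fast-moving partial complex.
4. Start with a bleach area near 1.4 µm² and frames every 0.4 seconds for about 30 seconds. Collect around 30 cells across three transfections, and check that the timing suits this complex.
5. Normalize (spot − background)/(reference − background) to its prebleach average. Estimate apparent diffusion as 0.22w²/t½, using the radius w of a uniform circular spot and the half-recovery time t½. Examine fast outliers for missing subunits.

Validated mutants that agree on faster recovery supply a provisional endpoint, although any cutoff still needs calibration against an independent measure of occupancy. If a verified binding-dead mutant moves normally, the original mutant probably has another defect. The group should then choose a different assay, because recovery averages all tagged molecules and may be insensitive to the few that use the pocket.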